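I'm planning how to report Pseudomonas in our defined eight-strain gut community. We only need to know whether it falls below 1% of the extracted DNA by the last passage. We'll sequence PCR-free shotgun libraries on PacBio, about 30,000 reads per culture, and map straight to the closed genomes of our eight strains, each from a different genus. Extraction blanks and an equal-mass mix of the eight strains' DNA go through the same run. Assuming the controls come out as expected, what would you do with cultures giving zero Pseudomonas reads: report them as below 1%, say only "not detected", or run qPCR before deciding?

At 30,000 reads, a strain making up 1% of the library should contribute about 300. Seeing none puts the 95% upper limit near three reads in 30,000, or 0.01%. Sampling luck is therefore no explanation, and a culture truly at the threshold would need Pseudomonas to be under-represented roughly a hundredfold before zero became plausible.

Could that happen while the controls looked right? Pseudomonas is GC-rich, but these libraries have no amplification step, and the equal-mass mix would expose a severe library or sequencing bias against its DNA. Misassignment is also hard to credit. Long reads mapped to closed genomes from eight different genera leave little ambiguity, and mutations acquired during passage would not stop them aligning. The mix tests that mapping too.

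Extraction is the step the mix does not cover. However, the claim concerns the share of extracted DNA, so unequal lysis does not undermine it, and Pseudomonas lyses readily anyway. The most credible remaining route is that its DNA in the cultures is more fragmented than in the mix, perhaps because the cells were dying, and is lost during size selection. That could shift an estimate, but to give zero it would have to remove about 99% of the Pseudomonas molecules while sparing the other strains in the same tube. Nothing here suggests such an extreme loss. Ordinary differences between read share and mass share are far too small to bridge the gap.

Contamination would add Pseudomonas reads, so it cannot explain their absence. As for qPCR, it might reveal a trace population, but a trace and true absence give the same answer to the 1% question. Saying only "not detected" would discard the quantitative limit that the sequencing has earned.

I would report these cultures as below 1% of extracted DNA, giving the zero count and each culture's mapped read total, with the approximate 95% upper bound of 0.01% of reads at the planned depth. There is no need to run qPCR.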